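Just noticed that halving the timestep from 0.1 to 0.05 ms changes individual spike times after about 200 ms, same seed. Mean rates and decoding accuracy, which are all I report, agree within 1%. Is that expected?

Yes, that's expected. Changing the timestep slightly shifts threshold crossings, and recurrent networks amplify those shifts until the spike trains diverge. If you draw noise at every step, the same seed also gives a different input once the timestep changes.

What matters is that the quantities you report converge, and agreement within 1% is good evidence that they do. I'd carry on at 0.1 ms and note in the methods that halving the timestep changed mean rates and decoding accuracy by less than 1%.

If that comparison came from one seed, repeating it on three to five will let you quote it alongside the variation between seeds. You'd only need a closer look if you later make claims about precise spike timing or synchrony.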